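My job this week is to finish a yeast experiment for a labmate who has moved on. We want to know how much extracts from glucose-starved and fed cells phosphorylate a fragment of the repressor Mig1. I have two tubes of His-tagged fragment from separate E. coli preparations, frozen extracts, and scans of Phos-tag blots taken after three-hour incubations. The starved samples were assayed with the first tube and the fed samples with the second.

Those scans cannot settle it, because I do not know either tube's starting state. The fragment has no kinase domain, but the bacterial host could still have phosphorylated it, perhaps unequally between preparations. That alone could mimic a starvation response. Little is known about how often it occurs, so I will check both tubes.

I will compare each with a phosphatase-treated portion, looking for a slow band that weakens on Phos-tag and is absent from a normal gel. If one tube is clean, I will use it for everything.

If both are shifted, I will treat one with untagged alkaline phosphatase until the band levels off, assuming no priming phosphate is needed. Nickel repurification will remove the enzyme, which would otherwise erase new phosphorylation. After dialysis into phosphate-free, EDTA-free kinase buffer, I will see how much shift remains.

Then I will rerun starved and fed extracts side by side with that single batch, adding no-extract and time-zero lanes. For each reaction I will take slow/(slow + fast) and subtract its time-zero value. Only that increase belongs to the yeast extract.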